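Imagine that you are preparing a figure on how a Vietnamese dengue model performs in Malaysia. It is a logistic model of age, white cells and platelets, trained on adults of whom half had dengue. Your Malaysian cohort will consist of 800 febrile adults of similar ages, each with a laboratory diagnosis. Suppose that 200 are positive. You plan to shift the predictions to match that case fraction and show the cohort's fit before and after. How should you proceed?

You proceed just as planned. Now, you may remember that this sort of correction can go wrong when the local prevalence is inferred from the model's own predictions. Expectation-maximisation tends to put it too high, and averaging the scores can miss at an individual site. But look at where our number comes from. Every patient being scored has a laboratory diagnosis, so 200 out of 800 is a direct count. We have the cohort's prevalence, and it is 25%.

So write down the usual correction. The new log-odds equal the old log-odds, plus the log-odds of local prevalence, minus the log-odds of training prevalence. Our local odds are one to three, and the training odds are one to one. We therefore add ln(1/3), about −1.10, to everybody's log-odds, which is the same as dividing their odds by three. A patient who started at 75% has odds of three, which become odds of one, or 50%.

Do that for all 800 patients, draw your before and after panels, and state in the caption that prevalence came from the whole cohort's confirmed diagnoses.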